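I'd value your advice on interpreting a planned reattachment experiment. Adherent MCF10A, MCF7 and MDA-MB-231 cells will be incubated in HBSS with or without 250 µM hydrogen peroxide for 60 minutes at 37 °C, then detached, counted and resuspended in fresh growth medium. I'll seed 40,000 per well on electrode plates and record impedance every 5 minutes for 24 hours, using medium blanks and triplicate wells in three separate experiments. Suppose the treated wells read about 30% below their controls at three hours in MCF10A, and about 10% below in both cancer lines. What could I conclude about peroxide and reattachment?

You could conclude that peroxide pretreatment impairs early reattachment and spreading, and that under these conditions the effect is larger in MCF10A than in either cancer line, provided the difference holds across your three experiments. The 10% reductions are modest and will need consistent replicates to be distinguished from seeding variation.

The design supports that reading. Controls share the hour in HBSS and the detachment step, and counting after treatment corrects for cells lost beforehand. Resuspension in fresh medium removes the peroxide, while three hours is too early for proliferation to explain a 30% gap. Comparing each line with its own control also allows for their different sizes and baseline impedance.

Impedance combines the number of attached cells, their spread area and their closeness to the electrode. A 30% lower signal therefore need not mean 30% fewer attached cells.

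This dose can also injure cells, so some of the deficit could reflect dying cells failing to attach. That would affect the explanation for the impairment, and your full traces will help with it. Treated wells that catch up within several hours would indicate a reversible delay, whereas a persistent or widening gap would suggest lasting injury, growth arrest or death. Recording trypan blue exclusion during the count you already plan would show whether you are seeding comparable numbers of intact cells.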